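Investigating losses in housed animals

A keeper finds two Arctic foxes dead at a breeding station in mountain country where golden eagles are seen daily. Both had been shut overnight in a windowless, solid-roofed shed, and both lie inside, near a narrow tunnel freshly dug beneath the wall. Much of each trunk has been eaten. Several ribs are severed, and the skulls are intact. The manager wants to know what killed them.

On open ground, remains like these can conceal an eagle kill. Eagles may spare the skull, cut ribs and eat away their own talon marks, leaving feathers in the victim's mouth as the only trace of the attack. These foxes, however, died in a closed building entered by a narrow tunnel. An eagle could not have reached them, and the ordinary investigation of a mammalian intruder applies.

Photograph the bodies, the tunnel and any tracks with a scale before disturbing the floor. Collect droppings and hair caught at the entrance. Swab wound margins for saliva DNA, then skin the remains and look for paired canine punctures, crushing and surrounding hemorrhage. Measure the canine spacing, and inspect the rib ends for tooth marks.

Assign mammalian predation where bites bled, and name a species only when wounds, tracks or DNA support it. Gnawed bone alone demonstrates feeding, so if no injury from life survives, record the cause as undetermined with mammalian feeding. In either event, close the tunnel and install a buried mesh apron.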